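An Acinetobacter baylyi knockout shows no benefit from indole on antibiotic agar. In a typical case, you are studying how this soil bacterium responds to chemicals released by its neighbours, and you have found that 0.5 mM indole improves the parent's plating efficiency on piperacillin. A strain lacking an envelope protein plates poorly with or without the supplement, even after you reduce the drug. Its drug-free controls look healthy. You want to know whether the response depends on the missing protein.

The protein may be needed, or its loss may have changed how much indole the cells need. Reducing piperacillin cannot distinguish these causes, because the knockout has still seen only the concentration chosen for its parent. The remedy is to obtain an indole response curve for each strain.

1. Set piperacillin separately for parent and knockout, so that both suffer a similar, steep drop in growth without indole.
2. Pour plates containing 0, 0.1, 0.25, 0.5 and 1 mM indole, each with and without that drug dose. Give this step priority, and cover both sides of the parent's dose. Should the knockout remain unresponsive, include 0.05 mM, 2 mM if it can bear it, and slightly higher and lower piperacillin.
3. Keep each indole level in its own closed container to stop protective vapour from reaching other plates. Use one reading time, such as 24 hours, as small amounts may be consumed early.
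4. Obtain viable counts from spotted serial dilutions. An unchanged broth MIC does not exclude protection on agar.
5. Compute P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)], where N is the count, a is the drug dose and i is the indole dose. A value of 1 means tenfold better relative survival. Treat blank spots as detection limits, and mark concentrations that are harmful by themselves.
6. Pick patchy or lone survivors, grow them free of both compounds and test them again. Stable resistance can imitate protection.
7. Overlay the curves. If any concentration reproducibly protects the knockout, the protein is not strictly necessary. A peak that moves points to an altered effective dose, while one that shrinks points to a contribution. Claim a requirement only for the tolerated range tested, and only when the curve is flat and complementation repairs it.

Support for such shifts is qualitative and comes chiefly from Pseudomonas aeruginosa with ampicillin. Your curves must show whether one occurs in A. baylyi. Until then, report that no protection was detected at 0.5 mM.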